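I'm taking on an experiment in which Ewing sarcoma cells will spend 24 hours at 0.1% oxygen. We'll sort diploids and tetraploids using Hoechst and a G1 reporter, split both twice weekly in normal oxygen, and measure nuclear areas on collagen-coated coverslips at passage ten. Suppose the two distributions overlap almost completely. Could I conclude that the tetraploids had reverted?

The usual objection, that the tetraploid gate merely caught diploids about to divide, is dealt with by the G1 reporter.

What bothers me more is that I'd be treating one group as motionless when both have a severe stress behind them. What cells do in a given environment depends partly on how they arrived, because internal states persist. Yeast grown on ethanol express strongly from the ADH2 promoter, whereas yeast that turn to ethanol after running out of glucose in minimal medium do so weakly, possibly because they can make little protein.

My diploids will arrive by way of hypoxia. That alone doesn't tell me which way they'll move, but such cells are known, from one line, to develop enlarged nuclei after six to ten passages. Delayed cytokinesis failure may be responsible. I could therefore announce that the large nuclei had shrunk when really the small ones had grown.

Overlap alone won't establish reversion, because diploid at sorting doesn't mean unaffected. I need never-hypoxic diploids, which keep their size, sorted and passaged alongside. I'll measure every fraction immediately, every few passages and at passage ten, expressing areas as log2(area / unexposed diploid median). The early values should reveal which fraction moved. I'll also confirm final ploidy by chromosome counts, check starting purity and repeat the sort, since stray tetraploids could overgrow the diploid flask.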